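Omitting one nucleotide from a transcription reaction is meant to reveal where RNA synthesis starts: the polymerase halts at a known place, so length gives the origin. But the halt can leak, and RNA that starts late and overruns can match RNA that starts early.

X-ray absorption is meant to reveal a metal's oxidation state. Yet certain divalent lanthanide complexes peak almost where their trivalent precursors do, so intact samples look oxidized. Each method reports one number that two species can share.

Exercise.

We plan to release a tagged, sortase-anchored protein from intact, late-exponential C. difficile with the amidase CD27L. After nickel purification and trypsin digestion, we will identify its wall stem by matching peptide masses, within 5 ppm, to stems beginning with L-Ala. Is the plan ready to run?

Solution. Identity here also rests on one number. When two species share it, the anticipated one gets the credit. Like an RNA shifted at both ends, a four-residue stem missing its first alanine exactly matches an untrimmed three-residue stem. Both contain Ala, Glu and meso-diaminopimelate (mDAP), adding 372.164 Da, so the search could confidently put alanine at the wrong end.

The plan needs revising. Stems released from intact cells by CD27L can begin at D-Glu, despite its annotation, although the responsible enzyme is unknown. This stem's alanine is most likely C-terminal. Add trimmed candidates, including 301.127 and 358.149 Da, and collect fragment spectra. Loss of Glu (129.043 Da) with alanine retained puts Glu first, and loss of 89.048 Da puts alanine last. An untrimmed stem should instead lose 71.037 and 200.080 Da. Require several agreeing ions before assigning the cut.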